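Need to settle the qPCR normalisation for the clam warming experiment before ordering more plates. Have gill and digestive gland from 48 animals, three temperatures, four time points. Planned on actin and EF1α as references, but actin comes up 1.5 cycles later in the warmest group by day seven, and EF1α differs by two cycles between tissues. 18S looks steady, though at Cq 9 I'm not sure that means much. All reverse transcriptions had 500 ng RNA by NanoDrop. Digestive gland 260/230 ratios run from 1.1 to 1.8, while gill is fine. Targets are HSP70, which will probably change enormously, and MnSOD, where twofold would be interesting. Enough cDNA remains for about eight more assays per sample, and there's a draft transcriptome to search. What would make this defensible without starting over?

Normalise each tissue separately to the geometric mean of two or three validated references. EF1α's tissue difference then doesn't matter, but drop actin, whose shift exceeds your MnSOD effect, and the overabundant 18S.

- Test inhibition first with a dilution series of your cleanest and dirtiest digestive gland cDNAs. Tenfold dilution often cures it and stretches your supply.
- Pull five candidates from the transcriptome, such as RPL13, SDHA, TBP, UBC and cyclophilin, and check for 90 to 110% efficiency on pooled cDNA.
- Run the best three, EF1α and both targets throughout, leaving two assays spare. Balance treatments across plates and choose references with NormFinder, grouped by temperature and time.

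If every candidate drifts with warming, normalise to input RNA remeasured fluorometrically, and show whether MnSOD holds up both ways.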